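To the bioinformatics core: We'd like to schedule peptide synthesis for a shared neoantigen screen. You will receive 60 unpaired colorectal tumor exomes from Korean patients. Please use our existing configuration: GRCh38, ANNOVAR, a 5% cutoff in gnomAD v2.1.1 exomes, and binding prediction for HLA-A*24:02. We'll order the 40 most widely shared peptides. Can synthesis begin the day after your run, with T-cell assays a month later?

Before you fix those dates, consider how a sequence qualifies for your order: it is frequent in your samples and not reported as frequent elsewhere. Selecting on that contrast concentrates the outside source's omissions, since anything common that it failed to record meets both conditions perfectly.

The configured release is missing some alleles carried by most Koreans, probably for reasons that include liftover and indel calling. Those that alter a protein could take many of your 40 places, and you would spend the synthesis budget and the donor cells on normal self peptides.

Please allow a review stage before ordering. Database version has a large effect even on coding variants at 5%, with v4.0 exomes removing something like a quarter more in this kind of pipeline, and a missing entry is no proof of rarity. We will normalize the calls and reject those over 5% in any of current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. We will then check the shortlist against another Korean resource, and flag candidates for which most carriers have allele fractions of 40–60%. Book synthesis for after that review, and seek matched normal tissue before describing any peptide as tumor-specific.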